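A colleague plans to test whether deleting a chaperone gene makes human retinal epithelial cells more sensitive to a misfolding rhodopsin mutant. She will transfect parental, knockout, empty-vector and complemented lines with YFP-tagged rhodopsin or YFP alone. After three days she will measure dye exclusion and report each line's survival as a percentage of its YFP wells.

She should first compare YFP with reagent-only wells in all four lines on day three, including floating cells and confirming similar, adequate transfection. In SerpinB2-knockout mouse fibroblasts carrying an empty GFP vector, a tag-only plasmid is toxic, so dividing by it conceals shared toxicity and its rescue. Whether her retinal cells behave that way is unknown.

If YFP is harmless throughout, her plan stands. If it hurts any line, she should divide every construct's viability, YFP included, by the corresponding line's reagent-only value and compare those figures.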